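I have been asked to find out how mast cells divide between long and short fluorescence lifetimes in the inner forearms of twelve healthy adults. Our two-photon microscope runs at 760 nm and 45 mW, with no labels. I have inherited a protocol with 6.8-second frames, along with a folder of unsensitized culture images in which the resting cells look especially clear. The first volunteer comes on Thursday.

Those cultures tempt me to treat long-lifetime cells as easy targets. In living dermis, though, the short-lifetime cells outshine them by about 2.5 to 2.7 times. If I collect whatever catches my eye, I will undercount the long group, so both exposure and threshold must suit it.

Thursday will be my pilot. I will look beside capillary loops, 80–120 µm down, for granular cells about 10 µm wide, including faint round ones in collagen gaps. After fitting two exponentials, I will calculate τm = (a1τ1 + a2τ2)/(a1 + a2) from the amplitudes and lifetimes, provisionally grouping cells above 1,000 ps and below 800 ps. I will compare their brightness at matched depths.

My exposure then becomes 6.8 seconds × required photons / the dim group's binned pilot photons. If they supply half of what my fit needs, that means 13.6 seconds at the same safe power.

I will also repeat several fields for longer with a lower threshold. A growing long-lifetime fraction would tell me I had been missing cells. My report will describe lifetime groups, since their activation states are unproven.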